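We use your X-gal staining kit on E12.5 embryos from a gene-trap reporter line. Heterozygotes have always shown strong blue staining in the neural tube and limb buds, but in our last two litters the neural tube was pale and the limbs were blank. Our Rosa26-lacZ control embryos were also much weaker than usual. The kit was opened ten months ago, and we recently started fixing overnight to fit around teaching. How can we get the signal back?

The overnight fixation is the most likely cause. Beta-galactosidase loses activity with prolonged fixation, especially in paraformaldehyde, and your weaker Rosa26 controls point to the procedure rather than the gene-trap line.

Go back to a short fix. For E12.5, use about 30 minutes in 4% paraformaldehyde on ice, or 30 to 60 minutes in cold 0.2% glutaraldehyde with 2 mM magnesium chloride and 5 mM EGTA, which preserves activity better. If you use the kit fixative, return to the time that worked before. Wash three times for 20 minutes in buffer containing 2 mM magnesium chloride, 0.02% NP-40 and 0.01% sodium deoxycholate, then stain in the dark at 37°C for several hours to overnight.

To fit around teaching, move the pause to after fixation. Briefly fixed, rinsed embryos can wait overnight in wash buffer at 4°C with little loss of signal.

The second possibility is ageing reagents. X-gal in solution deteriorates with light and moisture, so replace it if it is discoloured or has been stored warmer than minus 20°C. The ferricyanide and ferrocyanide stocks also need protection from light. Make the staining mix fresh, and check that its pH is about 7.3 to 7.5.

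You can separate these causes with one Rosa26-lacZ litter before using more gene-trap embryos. Fix half briefly and half overnight, then divide each group between your current reagents and fresh ones, saving yolk sacs to confirm the carriers. If short fixation restores staining with both, the kit is fine. If only fresh reagents work, replace the old ones. If everything stays pale, remake the fixative and wash buffer and check the incubator temperature.

For the two litters you already have, another day or two in fresh stain may deepen the neural tube, but inactivated enzyme won't recover, so don't score the blank limbs as negative. Any overfixed embryos you still need can be sectioned and stained with an anti-beta-galactosidase antibody, which doesn't depend on enzyme activity.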